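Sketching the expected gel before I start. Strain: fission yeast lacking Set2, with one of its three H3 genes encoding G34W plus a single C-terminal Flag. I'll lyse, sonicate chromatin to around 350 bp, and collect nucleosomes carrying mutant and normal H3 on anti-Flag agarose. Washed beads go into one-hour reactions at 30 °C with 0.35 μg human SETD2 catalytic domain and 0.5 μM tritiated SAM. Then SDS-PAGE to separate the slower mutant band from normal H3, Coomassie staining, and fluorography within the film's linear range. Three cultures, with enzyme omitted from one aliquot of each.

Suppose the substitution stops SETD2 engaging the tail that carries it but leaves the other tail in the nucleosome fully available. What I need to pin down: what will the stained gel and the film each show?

Without Set2, K36 starts unmethylated on both kinds of H3, so the normal tails are open to SETD2. Tritium reports methyl transfer directly, with no antibody recognition involved in the readout.

The beads select for tagged H3, but its partner will often be untagged, since two of the three genes are normal. Fragments of 350 bp also carry about two nucleosomes, bringing along more normal H3. Both forms should be plentiful.

Could Flag itself silence the upper band? It sits at the C-terminus, about a hundred residues from K36 and near the nucleosome's dyad, whereas SETD2 engages the N-terminal tail where it emerges between the DNA gyres. A short tag there is unlikely to block that tail, and a general effect of tagging or bead attachment on the particle would also hit the normal H3 beside it. G34W, by contrast, puts a bulky side chain into the narrow channel that normally holds glycine. The tag is not a credible cause of near-complete, selective loss.

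Coomassie should show two H3 bands, the slower G34W-Flag band and an equally strong or somewhat stronger normal band, plus H2A, H2B, H4 and probably antibody chains from the beads. The histone pattern will be the same with or without enzyme.

On the film, the no-enzyme lanes should be blank. With SETD2, all three cultures should show a clearly labelled lower H3 band and little or no signal at the upper mutant band.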